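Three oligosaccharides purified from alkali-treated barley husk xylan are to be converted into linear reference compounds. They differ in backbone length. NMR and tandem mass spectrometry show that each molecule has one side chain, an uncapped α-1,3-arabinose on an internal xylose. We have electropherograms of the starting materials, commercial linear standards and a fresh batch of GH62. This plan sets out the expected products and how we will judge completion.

We will digest each compound with GH62 alone and expect complete debranching. Arabinose can resist this enzyme, and require GH51, when the next xylose bears another arabinose or glucuronic acid. Reports of that effect are mixed, so it needs checking with one's own enzyme whenever such neighbours occur. Our molecules each have only one side chain, so the neighbouring xyloses are bare and linkage is a sound guide.

We will run each digest beside its starting material and accept it as complete when the original peak disappears and the product comigrates with the corresponding linear standard.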